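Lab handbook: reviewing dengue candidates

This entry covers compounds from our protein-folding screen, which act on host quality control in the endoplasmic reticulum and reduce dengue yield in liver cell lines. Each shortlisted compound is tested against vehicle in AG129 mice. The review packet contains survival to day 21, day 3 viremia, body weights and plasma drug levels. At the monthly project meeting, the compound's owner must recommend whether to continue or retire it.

Test every candidate in primary cells from both AG129 and wild-type mice before retiring it, and preferably before any animal dosing. AG129 mice cannot sense type I or II interferon. A compound aimed at protein folding may still require those signals, so it can fail at full exposure because of the model.

1. Set up bone marrow-derived macrophages from both strains under the same conditions, with vehicle and nontoxic drug concentrations. Measure viral RNA and infectious titer. This is the essential step, because it asks whether the drug can work in the model's own cells.
2. Calculate log10(vehicle titer / treated titer) for each strain, since their baselines may differ. Fit log titer against genotype, treatment and their interaction, which tests whether the drug effect differs. Confirm adequate replication in wild-type controls, because low titers conceal inhibition.
3. Let the pattern guide the recommendation. An effect in wild-type cells alone puts the decision on hold. An effect in both strengthens a negative animal result at adequate exposure. No effect in either points to activity in certain cell types only.
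4. Follow any strain difference with receptor blockade or background-matched knockouts, because AG129 and C57BL/6 mice differ at many other genes.
5. Look for efficacy where interferon signaling is intact. Primary human cells are useful because normal mice clear dengue quickly. Protection against another virus in immunocompetent mice supports the regimen but cannot establish dengue efficacy.
6. Challenge the proposed mechanism by reversing it, for instance with 4-phenylbutyrate to relieve ER stress. Include that agent alone, since it may be protective and obscure the reversal.

Toxicity and significantly worse disease still count against a compound, although a nonsignificant dip in median survival does not show harm. This procedure matters less for direct-acting antivirals. Its supporting evidence is narrow, so treat interferon dependence as a hypothesis until step 4 confirms it. List held compounds as unresolved in vivo, which permits more testing but not advancement.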